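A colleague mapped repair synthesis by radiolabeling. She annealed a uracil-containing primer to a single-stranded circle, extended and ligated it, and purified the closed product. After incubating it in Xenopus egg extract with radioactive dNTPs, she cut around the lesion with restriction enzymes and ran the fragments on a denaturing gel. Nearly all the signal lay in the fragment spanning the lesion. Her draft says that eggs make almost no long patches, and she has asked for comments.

The last enzyme to act on this circle's backbone was ligase, so it entered the extract relaxed. That matters whether patches are read by radioactivity or by mass. Egg extract seldom goes beyond two nucleotides on relaxed DNA, whereas roughly two-thirds of patches can be longer on a negatively supercoiled template. Its own topoisomerases do not erase the difference.

I would hold the claim until she has divided a batch, given one portion gyrase and ATP for about three hours at 37°C, and mock-treated the other. Both need phenol extraction, precipitation and a chloroquine gel to verify topology. She should then repair them in parallel to completion and compare signal in the flanking fragments, subtracting lesion-free controls of matching topology.

Her cuts must lie close enough to resolve short extensions, including on the 5′ side, where this extract commonly removes a nucleotide or two. A lower-GC downstream sequence and another extract concentration also deserve testing. Support for the topology effect is narrow and its mechanism unproven, so she should report both forms.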